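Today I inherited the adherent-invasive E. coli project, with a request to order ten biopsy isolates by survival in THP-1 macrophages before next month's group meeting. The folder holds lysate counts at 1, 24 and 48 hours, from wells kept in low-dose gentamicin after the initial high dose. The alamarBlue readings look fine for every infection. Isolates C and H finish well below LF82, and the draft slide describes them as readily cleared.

Before I keep that label, I need to know where the missing bacteria went. If C and H tend to leave their host cells alive, the gentamicin would finish them off and I would see these same numbers. The alamarBlue cannot settle it, since a handful of dying macrophages would barely move a whole-well signal.

I'll rerun with fresh baseline counts (L0). At 22 and 46 hours, I'll wash separate wells twice, plate the second wash, and feed them drug-free medium. Two hours later I'll plate each complete supernatant (S) and its matching lysate (L).

Could they divide in that gap? Possibly, and so few cells would not show up by optical density. I'll first follow macrophage-free supernatant from all ten by timed plating, then trim the gap if any multiply.

The slide will be ordered by L/L0, with S/(S+L) and (S+L)/L0 alongside, though even that last figure omits earlier departures. If C and H shed heavily, I'll drop "readily cleared". If everything sheds equally little, the label can stay.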